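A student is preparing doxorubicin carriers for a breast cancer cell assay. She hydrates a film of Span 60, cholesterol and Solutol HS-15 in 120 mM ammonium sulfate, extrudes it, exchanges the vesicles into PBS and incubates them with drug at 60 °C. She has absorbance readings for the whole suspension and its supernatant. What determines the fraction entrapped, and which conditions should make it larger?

Uptake requires entry and trapping. Only uncharged doxorubicin enters readily, and its fraction is approximately 1/(1 + 10^(8.2 − pH)), giving 14% at pH 7.4 and 86% at pH 9. This probably explains why alkaline Tris roughly doubles entrapment over PBS. Trapping relies on the ammonium gradient, which heat appears to dissipate. Because these membranes admit drug unheated, 60 °C brings a net loss. She should therefore exchange into 0.1 M Tris, pH 9.0, and load for an hour at room temperature in darkness. Vesicles with Tris on both sides will reveal how much uptake needs no gradient.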